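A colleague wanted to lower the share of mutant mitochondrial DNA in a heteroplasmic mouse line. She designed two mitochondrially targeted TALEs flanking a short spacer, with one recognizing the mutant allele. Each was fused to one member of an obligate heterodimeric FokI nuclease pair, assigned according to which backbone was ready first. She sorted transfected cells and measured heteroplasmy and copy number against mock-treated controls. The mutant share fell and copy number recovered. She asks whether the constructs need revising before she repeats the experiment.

**Review:** She can continue with the constructs she has.

The assignment of domains to TALEs needs particular care when they are halves of a cytosine deaminase split at G1333. That enzyme must change a base on one specific strand. For a central target, its C-terminal half should go on the TALE recognizing the strand opposite the cytosine, and its N-terminal half on the partner. An arbitrary choice can then cost much of the editing.

Her TALEs carry FokI. The paired nuclease cuts both strands, and the cut genomes are degraded. There is no target cytosine whose strand could dictate the assignment, so taking the available backbones was reasonable. There is also no deaminase scattering cytosine-to-thymine changes, and hence no reason to add a ribozyme or T2A linkage to suppress them.

The usual nuclease checks are the relevant ones, and she has made them. Heteroplasmy shifted relative to the control without lasting depletion of mitochondrial DNA. She should repeat the experiment in independent transfections and confirm that the shift persists over later passages.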